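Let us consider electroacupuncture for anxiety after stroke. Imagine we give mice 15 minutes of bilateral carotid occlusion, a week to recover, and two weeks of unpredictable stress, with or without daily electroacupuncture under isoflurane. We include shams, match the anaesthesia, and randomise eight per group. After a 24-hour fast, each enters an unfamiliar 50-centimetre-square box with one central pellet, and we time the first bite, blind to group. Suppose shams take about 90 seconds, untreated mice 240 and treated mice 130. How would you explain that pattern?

Time to first bite reflects a contest between the drive to eat and reluctance to enter the exposed centre of an unfamiliar box. It also requires the mouse to find and bite the pellet. Untreated mice take 150 seconds longer than shams, and treatment removes 110 seconds of that delay, or roughly three quarters.

Appetite is the main alternative, because ischaemia and stress can alter feeding, and electroacupuncture might restore it. To explain the whole pattern, however, untreated mice would have to be so indifferent to food that they delayed eating by minutes after a 24-hour fast. That fast is a severe energy challenge for a mouse, and the endpoint requires only one bite, so modest differences in daily intake should have limited influence. Appetite could contribute, but is less likely to account for most of the gap. If anxiety played no part, the same ordering should appear with food in the familiar home cage, where fasted mice would otherwise all begin eating promptly.

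Impaired movement or sedation could also delay the bite. Yet the pellet is only about 25 to 35 centimetres from the edge, a few seconds' walk, and three weeks have passed since a brief occlusion. A deficit costing minutes should be conspicuous. Isoflurane exposure is matched, so it does not readily explain the difference between groups.

The likeliest explanation is that ischaemia plus stress increases anxiety-like suppression of feeding in a novel place, and electroacupuncture partly relieves it. Recording home-cage latency and five-minute intake immediately afterwards, along with weight lost during the fast, would check the appetite contribution, and similar values across groups would secure that reading. The pattern does not separate the effect of ischaemia from that of stress, or establish that treated mice have fully returned to sham levels.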